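Seeing poppy seedlings grow almost normally with the immune peptide flg22, a hurried reader would label them insensitive, especially when the Arabidopsis control is stunted. But the medium was chosen for Arabidopsis and contains sucrose, which possibly offsets the cost of defence. Leave out the sugar, and the poppies are stunted too.

A low yield of lipid A from a new bacterial strain can also mislead. The acid treatment that detaches this lipid from its sugar chain in other strains may be too gentle, possibly because the sugars differ. In each case, a mismatch with the method passes for a shortcoming of the specimen.

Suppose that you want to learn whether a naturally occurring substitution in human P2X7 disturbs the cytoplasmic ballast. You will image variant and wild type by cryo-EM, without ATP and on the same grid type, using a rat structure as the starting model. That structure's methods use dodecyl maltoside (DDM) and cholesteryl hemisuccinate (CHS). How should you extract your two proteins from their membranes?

The nearest precedent comes from another species, and conditions fitted to one subject can suppress the very feature being sought in another. Match the parts, remembering that they share a pattern and not a mechanism.

- The established subjects are Arabidopsis, the easily cleaved strains and rat P2X7.
- The new subjects are poppy, the resistant strain and human P2X7.
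- The borrowed settings are sucrose, acid treatment and the rodent dose of 8 mM CHS.
- The things lost are a growth response, much of the lipid and the cytoplasmic density.

At 8 mM, even wild-type human receptor shows a weak or absent ballast beneath normal extracellular and transmembrane domains. You could miss a real effect of the substitution, or blame it for a loss caused by extraction.

Human P2X7 needs more CHS than its rodent counterparts, so extract both proteins in 40 mM DDM with about 17 mM CHS. Each 50 mL requires 1.02 g DDM and 517 mg CHS Tris salt, dissolved by sonication. Use 3D classification to confirm a complete wild-type class, then compare the fraction of complete particles between samples. If the variant has fewer despite being intact on a gel, try another CHS concentration before attributing the loss to the substitution alone.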